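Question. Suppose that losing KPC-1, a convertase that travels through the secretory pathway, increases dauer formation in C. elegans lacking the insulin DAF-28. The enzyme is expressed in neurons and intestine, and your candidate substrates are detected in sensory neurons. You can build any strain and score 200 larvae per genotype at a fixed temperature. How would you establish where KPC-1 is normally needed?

Model answer. The task is to locate the function of a protein that is not necessarily confined to the cells producing it. Restoring such a protein in one tissue shows that this tissue can be an adequate source. It may supply other cells, especially when overproducing, even if it contributes little in a normal animal.

Here, intestinal KPC-1 might encounter precursors released by neurons. Rescue alone could then lead us to assign the requirement, or even the substrates, to the intestine.

Convertases can indeed rescue this phenotype from intestine about as well as from neurons. Secretion is a possible explanation, but overexpression or other substrates could contribute. The evidence is narrow, and other laboratories find cell-restricted rescue of different phenotypes, so the design must test for both outcomes.

I would first confirm enzyme and substrate expression with separate reporters retaining genomic context. I would then express KPC-1 in the double mutant's neurons, intestine and a tissue that normally lacks it, with non-transgenic siblings as negative controls. Fractional rescue is (M − T)/(M − B), where M, T and B are the dauer frequencies of double mutants, transgenic animals and daf-28 single mutants. I would compare expression levels before ranking tissues.

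The conclusion would rest on removing endogenous kpc-1 from neurons, intestine and both in daf-28 animals, supported by single-copy rescue. More dauers after one removal would identify a required source, whereas an increase only after both would indicate that either suffices.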